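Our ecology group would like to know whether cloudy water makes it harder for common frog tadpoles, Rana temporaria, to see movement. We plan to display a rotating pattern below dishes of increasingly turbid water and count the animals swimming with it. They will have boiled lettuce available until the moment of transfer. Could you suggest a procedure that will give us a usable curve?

Make sure first that your animals will swim in clear water. In Xenopus laevis around stage 48, satiated tadpoles often move too little in pattern tests for a direction to be recorded, a lesson of routine handling rather than formal comparison. If yours behave similarly, the curve could be low throughout regardless of visibility.

The first thing to try is removing the lettuce 24 hours ahead. That works for Xenopus reared at 16 °C and shown rotating triangles, but you cannot assume it is helpful or harmless in Rana. Divide a clutch between that schedule and feeding up to transfer. Test several dishes of each in clean, clear water at the same hour, watching their condition. Tally swimmers, then followers among the swimmers.

Keep those two tallies separate in the turbidity series too, because a resting tadpole may see perfectly well. Average clockwise and counterclockwise runs at each level.

Use the fast throughout if it gives you more healthy, scorable swimmers. If fed animals do just as well, leave the lettuce in.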